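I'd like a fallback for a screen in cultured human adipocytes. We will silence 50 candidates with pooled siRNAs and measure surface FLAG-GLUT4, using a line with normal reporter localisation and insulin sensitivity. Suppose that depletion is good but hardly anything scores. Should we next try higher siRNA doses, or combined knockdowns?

Both options push harder on the biology while trusting an indirect readout that has never been tested with this type of perturbation. If such a readout is unresponsive, stronger interventions may just buy more negatives. Your FLAG signal might conceal effects that the first round had already produced.

In mouse adipocytes, at least one tagged GLUT4 largely misses knockdown effects despite normal expression, localisation and inhibitor sensitivity. That remains unexplained, and your human line may or may not share it.

So first retest your favourite negatives in cells without the construct. Try LM052, the better surface antibody in human adipocytes, checking that GLUT4 knockdown reduces its staining. Then run about ten known regulators through both lines, measuring endogenous transferrin receptor alongside. If neither cargo agrees between lines, investigate transfection and noise. If only GLUT4 disagrees, move the screen to the parental cells.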